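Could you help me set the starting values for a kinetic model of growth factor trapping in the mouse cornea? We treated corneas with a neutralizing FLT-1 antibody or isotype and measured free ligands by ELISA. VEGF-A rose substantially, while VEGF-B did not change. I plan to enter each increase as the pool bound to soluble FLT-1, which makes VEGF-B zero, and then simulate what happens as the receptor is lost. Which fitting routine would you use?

Hold off on fitting, because that zero would decide your prediction. Before turnover, each increase equals roughly pool × fraction displaced. Your plan sets both fractions to one, but an antibody can release VEGF-A without releasing another ligand from an overlapping site.

1. Measure the fractions first. Preload blocked, FLT-1-coated wells with each ligand separately, starting at 2 ng/ml for two hours. Then incubate for about six hours with no IgG, isotype, or antibody spanning the corneal exposure, maintaining the ligand concentration.
2. Wash and detect retained ligand within the unsaturated range. Compute 1 − (antibody signal / isotype signal) from background-corrected values.
3. If VEGF-B resists, leave its pool unconstrained by these data. Dividing by a fraction near zero won't rescue the estimate. Measure its complexes directly, or knock down soluble FLT-1 through its unique region, which also spares the membrane receptor.
4. If VEGF-B is released, model both a small pool and rapid clearance.

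Then use nonlinear least squares with separate release terms. Vary those terms widely, since how well plate values carry over to tissue is unknown.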